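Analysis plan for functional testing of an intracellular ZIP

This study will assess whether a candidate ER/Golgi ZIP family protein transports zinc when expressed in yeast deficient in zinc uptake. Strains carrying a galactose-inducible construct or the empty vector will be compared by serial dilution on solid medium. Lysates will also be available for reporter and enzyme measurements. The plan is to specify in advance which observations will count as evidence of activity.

Rationale. Reduced growth will not be classed as failed transport. An ER/Golgi ZIP can inhibit an uptake-deficient host through excess cytosolic zinc, which conventional complementation scoring would misread. This is established for Drosophila Catsup expressed from pYES2 in ZHY3, and will be checked for our candidate.

Conditions. Both strains will be spotted together in tenfold dilutions on galactose/raffinose plates with no supplement, 20 µM TPEN or 3 mM ZnCl₂. Dextrose will provide the uninduced comparison. Incubation will be at 30 °C.

Primary outcome. Rescue is defined as better growth of the transporter strain with the chelator TPEN than without it. Convergence of the two strains will not qualify, because it can result from inhibition of the control. Zinc sensitivity is defined as greater deterioration in the transporter strain than in the vector strain. Improvement with zinc would instead suggest secretory depletion. Failure of either supplement to help will prompt an expression check and comparison with a transport-dead mutant.

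Supporting outcomes. Cultures will be grown in dextrose to OD 0.4, transferred to induction medium, and lysed at OD 1. Luciferase driven by the zinc-repressed ZRT1 promoter will be measured with matched protein and a Renilla reference. A Catsup-like response would lower the signal by slightly more than half, indirectly indicating higher cytosolic zinc. Alkaline phosphatase will be assayed with p-nitrophenyl phosphate at 405 nm, using about 2 µg of protein. A decrease would indirectly indicate lower secretory zinc. Neither measurement alone identifies the pool that limits growth.

Controls. Zinc will be added back to TPEN plates to assess metal specificity. A comparably expressed transport-dead mutant will separate transport from expression burden.

Decision. We will draw no conclusion about localization from growth. A construct that slows the host will be retained, and TPEN rescue accompanied by zinc sensitivity will be reported as consistent with zinc transport into the cytosol.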